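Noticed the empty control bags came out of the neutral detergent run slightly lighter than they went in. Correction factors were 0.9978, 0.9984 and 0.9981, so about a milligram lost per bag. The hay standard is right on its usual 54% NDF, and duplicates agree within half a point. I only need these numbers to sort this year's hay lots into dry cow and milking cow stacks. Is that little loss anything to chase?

No, that loss is normal. Empty filter bags usually shed a little weight in hot detergent, and the blank correction is there to account for it. Your three factors agree closely, and with a typical half-gram sample, a milligram is worth only about 0.2 points of NDF even if left uncorrected. With the standard on target and duplicates within half a point, the run is sound.

Apply the average factor of 0.9981 and sort the hay, sending the lower NDF lots of each hay type to the milking cows. Treat lots within a point or two of each other as equivalent, since bale sampling varies that much. If any is meant for close-up dry cows, check its potassium too, because NDF won't tell you about milk fever risk.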